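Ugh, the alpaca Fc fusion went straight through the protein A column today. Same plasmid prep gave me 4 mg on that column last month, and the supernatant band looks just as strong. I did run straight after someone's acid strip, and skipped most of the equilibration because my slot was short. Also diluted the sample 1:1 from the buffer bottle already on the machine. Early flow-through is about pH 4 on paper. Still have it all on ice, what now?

The load was almost certainly too acidic to bind, and the protein is probably recoverable. Leftover strip in the column and lines is my best bet, though the bottle I diluted from could have been elution buffer. Checking the pH of that bottle and the late flow-through should separate them. If only the early fractions are acidic, it was carryover, whereas an acidic bottle means I acidified the whole sample.

First I'll neutralise the flow-through and washes, since time in acid encourages aggregation. I'll add 1 M Tris at pH 8.5 in small steps, mixing gently, until they reach pH 7.5 to 8, then spin or filter and save a gel sample.

Some protein may have bound as the pH recovered, so I'll wash with fresh PBS and collect an elution before anyone strips the column. Then I'll flush the lines and equilibrate with at least ten column volumes, until the outlet pH matches the buffer. I can reload at about half my usual flow rate, keep the new flow-through, and elute as last month into tubes containing Tris. If there's no slot today, the neutralised pool will keep overnight at 4°C.

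If it still runs through at the right pH, I'll try 1 mL on fresh protein A beads. Binding there would mean the column is damaged and needs replacing. Before using the rescued protein, I'll check size exclusion and activity against last month's batch.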